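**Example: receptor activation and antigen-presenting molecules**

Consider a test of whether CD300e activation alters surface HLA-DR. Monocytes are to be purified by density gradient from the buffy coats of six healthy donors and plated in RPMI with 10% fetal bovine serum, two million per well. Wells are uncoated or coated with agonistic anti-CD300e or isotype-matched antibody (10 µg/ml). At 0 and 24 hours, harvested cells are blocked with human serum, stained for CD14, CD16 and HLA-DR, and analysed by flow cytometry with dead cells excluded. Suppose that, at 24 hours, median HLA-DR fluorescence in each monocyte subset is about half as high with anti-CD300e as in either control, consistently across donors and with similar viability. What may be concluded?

If this result misled you despite clean controls, I would look first at harvesting. Activated monocytes stick firmly, and viability among recovered cells says nothing about those left behind. To halve the median, though, you would have to lose a large share of the cells, preferentially the brightest, in every subset and donor. That is unlikely with proper detachment, and cell yields and a look at the emptied wells would reveal it.

Residual lymphocytes are another candidate, since a density gradient leaves some. They would have to make up a substantial part of each monocyte gate to move its median that far. Scatter and CD14 exclude most, and although NK cells can enter a CD16-positive, CD14-low gate, they can't explain the same shift in CD14-bright cells. An indirect effect is also a weak alternative: the same lymphocytes are present in the control wells, and CD300e is essentially myeloid, so any contribution from them would still follow monocyte engagement.

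CD14 and CD16 also change during culture and activation, so your 24-hour subsets may not match the starting ones. Reshuffling cells among gates, however, is very unlikely to halve HLA-DR in all of them.

You can conclude that engaging CD300e with immobilised agonist leaves monocytes with about half the surface HLA-DR of controls at 24 hours, with the isotype arguing against a simple Fc or coating effect. Your time-zero values will tell you whether expression fell or failed to rise in culture. The mechanism, and any effect on antigen presentation, need separate experiments.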